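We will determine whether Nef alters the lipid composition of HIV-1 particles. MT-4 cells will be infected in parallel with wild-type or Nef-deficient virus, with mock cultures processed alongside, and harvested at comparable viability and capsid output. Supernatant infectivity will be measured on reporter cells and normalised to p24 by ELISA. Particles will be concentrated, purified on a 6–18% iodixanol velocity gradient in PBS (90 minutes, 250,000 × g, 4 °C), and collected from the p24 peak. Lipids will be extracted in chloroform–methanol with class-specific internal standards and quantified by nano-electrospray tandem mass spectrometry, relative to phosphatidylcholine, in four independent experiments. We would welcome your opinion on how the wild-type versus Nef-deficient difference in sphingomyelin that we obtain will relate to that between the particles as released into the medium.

I start from what the spectrometer responds to: all the sphingomyelin and phosphatidylcholine in the p24 fractions, whatever membrane they came from. Could cellular vesicles supply the difference? Nef can alter vesicle release, and mock cultures would not fully reproduce that. But this velocity gradient leaves most small vesicles above the faster-sedimenting virions, and matched viability limits unequal debris. Since virions are already rich in sphingomyelin, vesicles would have to contribute a substantial, unequal share of the lipid to create an appreciable difference. That seems unlikely after this purification, particularly if the corresponding mock fractions contain little lipid.

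Could handling erase a difference? Sphingomyelin exchanges very slowly between membranes in cold buffer, and iodixanol does not extract it. Class-specific standards correct for recovery and ionisation. If Nef did nothing, I would therefore expect matching ratios, even with unequal particle yields.

I expect your measured difference to reflect that between the released particles, in both direction and approximate size. I would report it as a change in the sphingomyelin to phosphatidylcholine ratio, using the other lipid classes to see which of the two moved.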